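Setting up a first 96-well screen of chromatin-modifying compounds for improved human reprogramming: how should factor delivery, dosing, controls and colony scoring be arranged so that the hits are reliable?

Transduce one batch of early-passage fibroblasts in bulk with inducible lentivirus, then replate and add doxycycline so every well shares the same delivery. Sendai suits hits intended for Sendai use, but can hide enhancers such as the G9a/DNMT1 inhibitor CM272, probably because they induce interferon genes that restrict its replication. Pilot the density to give 10 to 20 control colonies per well.

Dose from the next day for a week at 0.1, 1 and 10 µM (lower for potent HDAC inhibitors), renewing with each feed and holding DMSO at 0.1%. Use triplicates on separate plates, randomise positions and fill edge wells with PBS.

Give each plate eight vehicle wells, four with 0.25 mM sodium butyrate as a positive control, and untransduced wells. Check toxicity on a sister plate.

Around days 21 to 30, count TRA-1-60-positive colonies by automated imaging, normalised to each plate's vehicle wells. Confirm reproducible twofold hits with fresh compound, NANOG staining, another donor and a second delivery method, such as episomal plasmids.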